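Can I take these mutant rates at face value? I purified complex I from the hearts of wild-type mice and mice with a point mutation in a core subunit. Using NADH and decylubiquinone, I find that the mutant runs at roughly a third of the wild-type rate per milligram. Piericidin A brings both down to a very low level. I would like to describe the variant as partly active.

Best answer: Rates like these arise when an enzyme passes electrons from NADH to quinone. In organisms such as Yarrowia, the alternative dehydrogenase NDH2 can co-purify with complex I and contribute to that signal, so deamino-NADH is needed to tell them apart. Your enzyme comes from mice, which have no NDH2, so NADH is the right donor. Run replicate preparations under matched conditions, subtract each piericidin control, and express the mutant rate as a fraction of wild type. Since it clearly exceeds the inhibited rate, "partly active" is a fair description.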